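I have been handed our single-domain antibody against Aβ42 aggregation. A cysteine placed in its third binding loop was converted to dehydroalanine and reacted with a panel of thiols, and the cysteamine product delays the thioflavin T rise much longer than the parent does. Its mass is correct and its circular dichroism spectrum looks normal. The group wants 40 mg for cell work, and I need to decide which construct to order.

Most people would order the lysine mutant, since it matches the charge and roughly the size. I should plan on that losing the gain, and perhaps some of the parent's activity too. Dehydroalanine has no alpha-carbon stereocenter, so thiol addition gives both D and L protein, while a ribosome gives only L. Our inhibitor might be the D form, or a loop rearranged by the reactions. Neither idea is established, and our spectra exclude neither.

So I will budget for expressing the cysteine precursor and modifying it, and make only a little lysine mutant. One dilution series will hold the parent, the adduct, the mutant and the mutant put through identical chemistry, which tells me whether treatment alone helps. I will fit unseeded curves for the combined nucleation and elongation constants, then isolate elongation with about 30% seeds.

I switch only if lysine matches the adduct in dose response and mechanism. It might, since evidence on such swaps is thin. Meanwhile, every modified batch gets reassayed, because mass cannot show its D/L ratio.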